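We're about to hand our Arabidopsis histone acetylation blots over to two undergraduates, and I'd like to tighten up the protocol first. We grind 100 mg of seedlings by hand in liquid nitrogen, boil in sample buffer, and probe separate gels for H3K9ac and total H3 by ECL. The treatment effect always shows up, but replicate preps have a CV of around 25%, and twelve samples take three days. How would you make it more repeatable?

I'd first put H3K9ac and total H3 on the same membrane with two-color fluorescence. With separate gels, H3 cannot correct for loading or transfer differences in the acetylation lane, and ECL adds saturation problems. I'd also replace hand grinding with a bead mill, which matters more with two operators.

1. Harvest seedlings at the same age and time of day. Blot dry, weigh 100 mg quickly and freeze in cryogenic-safe 2 mL tubes with steel beads.

2. Mill in nitrogen-chilled blocks for two 1-minute runs at 25 to 30 Hz, keeping the powder frozen and liquid nitrogen out of the tubes.

3. Add 300 µL of hot 2x sample buffer, vortex immediately, heat at 95°C for five minutes and spin for ten. Freeze single-use aliquots.

4. Run a twofold dilution series once, and choose a load where both signals are linear. Total H3 saturates easily.

5. Run all twelve samples in randomized order on one 15-well, 15% gel, with a pooled reference extract. Transfer to 0.2 µm nitrocellulose or low-fluorescence PVDF. Trim off the pigment front, since chlorophyll and bromophenol blue fluoresce near 700 nm.

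6. Incubate overnight with rabbit anti-H3K9ac and a mouse antibody against the H3 C terminus. Check once that each gives the same signal alone and combined.

7. Detect with cross-adsorbed secondaries at about 1:15,000, using the 800 nm channel for H3K9ac. Use a fixed background method and express each ratio relative to the reference.

This should take about a day and a half. Without a fluorescence imager, keep paired gels, load both from the same tube, normalize each to its own total protein stain and capture unsaturated ECL images digitally. Without a mill, fix the grinding time. Nuclear isolation and acid extraction are only worth adding if the signal is weak or dirty.

Before the handover, have each student process three aliquots of one batch of powder and load them in duplicate. That separates extraction, blotting and operator variation. A technical CV of 10 to 15% is a reasonable target.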